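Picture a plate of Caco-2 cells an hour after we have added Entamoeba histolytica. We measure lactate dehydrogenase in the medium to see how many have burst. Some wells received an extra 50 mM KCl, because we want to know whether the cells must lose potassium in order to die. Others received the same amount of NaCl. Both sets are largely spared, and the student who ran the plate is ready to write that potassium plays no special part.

Results like these can arise when two salts of different potency are both near their maximum effect. At 50 mM, sodium or choline chloride can itself prevent most amoebic killing, so any advantage of potassium disappears from view.

To uncover it, run all three chlorides in doubling steps from about 1.5 to 50 mM added. Fit each curve for its IC50, the concentration giving half-maximal protection, and divide each control's value by that of KCl. Ratios reliably above one support potassium selectivity, provided potassium sulfate, at half the molarity, protects about as well as KCl.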